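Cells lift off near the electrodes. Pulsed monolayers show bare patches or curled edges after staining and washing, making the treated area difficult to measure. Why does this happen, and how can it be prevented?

Most often, cells killed or injured by the pulses lose their grip, and washing then peels them away as a sheet. The best fix is to stop washing. Add concentrated dye gently down the wall into the existing medium, to about 1 µM calcein AM and 3 µg/mL propidium iodide, and image after 20 to 30 minutes. Stain 2 to 4 hours after pulsing, before further detachment and regrowth can shrink the lesion. Medium without phenol red or serum keeps the background low. Coating with collagen or fibronectin also helps, as does pulsing just at confluence, because overgrown sheets pull themselves off.

To check for other causes, look in phase contrast straight after pulsing and include a sham well with the electrodes lowered but not energized. Bare patches in the sham mean scraping, so use a depth stop and lift vertically. Patches appearing during pulsing, especially with bubbles or a color change in the medium, suggest electrolysis or heating. Add 10 to 25 mM HEPES and, if the experiment allows, use fewer, shorter or biphasic pulses at a lower rate. With pulses of about 100 µs or longer, a wider cathode can reduce bubbling, though cells may still peel there, so measure at the anode. Bubbling and the best staining time vary between setups, so check both in spare wells.

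If some loss persists, measure the area lacking live cells instead of the area stained dead. This works as long as the bare patch lies within a rim of attached dead cells. Where curling reaches the living edge it exaggerates the lesion, so exclude that well or use an image taken before staining.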